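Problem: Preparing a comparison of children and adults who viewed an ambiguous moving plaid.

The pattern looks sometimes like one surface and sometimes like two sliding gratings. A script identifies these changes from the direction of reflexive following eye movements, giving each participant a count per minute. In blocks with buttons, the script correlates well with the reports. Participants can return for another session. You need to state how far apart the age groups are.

Likely issue: Rates derived from optokinetic nystagmus tend to overstate slow switching and understate fast switching, even at correlations near 0.9. Your age gap is therefore probably too narrow.

Possible cause: Suppose M = hT + f, with measured rate M, true rate T, detected fraction h, and f false detections per minute. Everyone gains similar false counts, but fast switchers lose more real ones. Rates are inflated below f/(1 − h) and deflated above it. Support comes from limited binocular rivalry data, so test the model on your plaids.

Procedure:

1. Record slow and fast switchers of both ages while they report, and during a replay in which the motion changes physically. Count only transitions between different exclusive percepts, timed at the middle of any mixed period.
2. Regress script rate on reference rate and draw the identity line. This is the essential check. Read h from the slope and f from the intercept. Confirm with replay, since unreliable button presses also lower the slope.
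3. Pair detections with reference events in a window of about 1.5 seconds centered on the usual lag. After allowing for chance pairings, see whether hits and false detections agree with the fit.
4. Check whether misses cluster among closely spaced switches. If they do not, reducing smoothing may achieve nothing.
5. Compare h, f, blinks and tracking loss across ages. Extra false detections in the faster group can widen the gap. Where errors differ, apply T = (M − f)/h separately to each group.
6. Where errors are shared, calculate the difference as (M2 − M1)/h and the ratio as (M2 − f)/(M1 − f).
7. Bootstrap participants through calibration and comparison together, and confirm that corrected rates follow the identity line in held-out data.
8. Report raw and corrected values, noting that coefficients may shift when nobody presses buttons.

If calibration is impossible, say that the true gap is probably larger by an unknown amount, assuming similar data quality.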